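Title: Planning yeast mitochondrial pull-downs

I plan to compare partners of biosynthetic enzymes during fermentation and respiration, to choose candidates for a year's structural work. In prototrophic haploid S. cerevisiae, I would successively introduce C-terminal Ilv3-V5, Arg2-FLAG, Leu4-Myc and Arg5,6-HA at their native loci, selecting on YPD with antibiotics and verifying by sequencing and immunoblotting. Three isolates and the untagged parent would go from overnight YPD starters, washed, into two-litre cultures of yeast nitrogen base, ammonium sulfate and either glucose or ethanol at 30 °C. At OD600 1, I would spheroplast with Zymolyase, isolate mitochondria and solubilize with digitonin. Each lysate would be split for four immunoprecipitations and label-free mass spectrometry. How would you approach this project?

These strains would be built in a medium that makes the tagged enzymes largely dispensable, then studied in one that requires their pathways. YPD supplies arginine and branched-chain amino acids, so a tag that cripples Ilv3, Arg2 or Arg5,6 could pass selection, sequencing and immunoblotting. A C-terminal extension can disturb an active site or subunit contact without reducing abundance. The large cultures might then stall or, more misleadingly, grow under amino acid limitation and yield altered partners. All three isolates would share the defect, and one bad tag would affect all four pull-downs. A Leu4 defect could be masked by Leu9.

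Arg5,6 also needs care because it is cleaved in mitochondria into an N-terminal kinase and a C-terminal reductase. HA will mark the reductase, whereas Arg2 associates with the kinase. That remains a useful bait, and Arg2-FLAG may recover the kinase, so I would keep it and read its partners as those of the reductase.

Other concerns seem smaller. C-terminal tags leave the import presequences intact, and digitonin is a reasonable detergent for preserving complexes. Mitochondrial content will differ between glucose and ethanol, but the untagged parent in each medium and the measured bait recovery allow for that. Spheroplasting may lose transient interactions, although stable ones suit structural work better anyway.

Tag function therefore remains the main risk. Would it be enough to know that each tag is harmless alone? All four go into one strain, and Arg2 and Arg5,6 supply enzymes that share a pathway and physically associate. Cleavage should leave the kinase untagged, but one known contact does not describe the whole assembly, which may include the reductase. Each tag could weaken that assembly or reduce its output tolerably, while the two together leave too little arginine for growth. The final strain would then look healthy on YPD and stall in the two-litre cultures. Adding arginine would restore biomass, but would leave the defect in place and repress the pathway whose partners you want.

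Before scaling up, I would test that combination directly. Spot tenfold dilutions of washed cells, starting near OD600 0.5, on your glucose and ethanol minimal media with and without 1 mM arginine. Compare the parent, Arg2-FLAG alone, Arg5,6-HA alone, the pair and the final strain. If the pair needs arginine, keep those two baits in separate strains, and grow large cultures only from strains that grow normally without it.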